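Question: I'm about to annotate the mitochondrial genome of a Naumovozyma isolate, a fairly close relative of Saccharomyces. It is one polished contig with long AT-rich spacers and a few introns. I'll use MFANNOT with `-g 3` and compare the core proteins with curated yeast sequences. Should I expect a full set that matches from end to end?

Best answer: People often worry that an unfamiliar species will be too divergent for its genes to be recognised, but that is unlikely so close to Saccharomyces.

Finding a gene is easier than finding its first codon, though, and your decoding option also sets the rules for that. Whenever those rules admit a motif that is frequent in background sequence, some background gets annexed.

Here the motif is AUA, which MFANNOT treats as a start under table 3 despite the lack of demonstrated initiation there. So expect a full set, probably with some proteins sticking out at the N-terminus. They would be easy to misreport as peculiar to the genus.

For trustworthy ends, get the coordinates with `-g 4` and do the translation afterwards from the joined exons. Use conserved positions to choose the code: table 3 if CUN is threonine, as in Saccharomyces, adjusted if AUA appears to remain isoleucine. Each core gene should then begin with AUG, at or near the conserved methionine.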